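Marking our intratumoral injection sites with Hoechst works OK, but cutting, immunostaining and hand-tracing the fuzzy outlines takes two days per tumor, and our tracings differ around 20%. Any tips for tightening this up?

I'd replace hand tracing with a fixed threshold, since Hoechst fades gradually and everyone picks a different edge.

1. Standardize the injection volume, rate and time to harvest, then freeze promptly.
2. Scan sections dry and unstained at fixed, nonsaturating exposure, because buffer or mountant can spread Hoechst to unlabeled nuclei, even in fixed tissue. To see whether this adds to your fuzziness, image a spare section before and after wetting.
3. In QuPath or Fiji, smooth lightly and threshold, starting at the mean plus three standard deviations of uninjected tumor. Check several tumors, then lock the settings and batch process.
4. Sample every 250 to 500 µm, and immunostain only sections showing the site, or their neighbors. Align them to the dry scans by tissue landmarks and transfer the outlines.

If edges remain ambiguous, report signal against distance from the injection center. Co-injected 1 µm fluorescent beads mark that center well, though they won't show how far your drug spreads.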